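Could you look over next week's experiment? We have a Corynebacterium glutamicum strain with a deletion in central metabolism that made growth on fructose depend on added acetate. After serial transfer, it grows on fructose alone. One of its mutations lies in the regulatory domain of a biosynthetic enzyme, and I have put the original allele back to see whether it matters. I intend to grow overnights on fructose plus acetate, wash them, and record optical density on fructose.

Keep fructose out of the overnights and plates. Many mutations can disrupt a regulatory domain, and fructose can enrich those suppressors even with acetate present. They survive washing and make a necessary allele look dispensable.

Use acetate plus a substrate that feeds the same side of your block by another route, perhaps ribose. That pairing is unvalidated and might also reward the bypass, so compare a few candidates. Choose one that grows both strains, preserves the parent's phenotype, and gives the least escape among independent cultures followed on fructose for at least five days.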